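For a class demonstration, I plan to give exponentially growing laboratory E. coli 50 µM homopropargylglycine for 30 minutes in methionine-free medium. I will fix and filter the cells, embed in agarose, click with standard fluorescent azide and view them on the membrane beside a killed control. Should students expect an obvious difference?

Competition from methionine is the familiar worry, but your medium has none. The detail I would examine is staining in the presence of a support, because bulky materials can soak up dissolved molecules through weak binding. Gauze probably does this to antibodies when it is used to sample fish mucus.

Agarose may keep dye in a similar way, and embedding first roughly doubles background. That hides cells when their signal barely clears the haze, as with sluggish ocean microbes given nanomolar label. Your cells are making protein rapidly, with over a thousand times that label concentration. These are ordinary conditions for strong labelling with standard azide.

Expect bright cells and a dim killed control. Embed, click and wash as planned, and view directly on the membrane. Set the exposure so that the labelled cells do not saturate, and use it for both samples.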